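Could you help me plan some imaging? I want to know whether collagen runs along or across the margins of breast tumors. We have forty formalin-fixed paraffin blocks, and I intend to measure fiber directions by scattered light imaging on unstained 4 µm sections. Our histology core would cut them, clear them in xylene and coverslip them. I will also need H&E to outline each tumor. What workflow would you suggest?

Ask the core to deliver the slides with the wax still on. In some 5 µm human brain sections at least, gray matter yields fiber directions in paraffin and loses them after xylene, while white matter keeps them. Human tongue muscle, however, reads much the same across preparation stages. Neither tells us how breast stroma will behave, so check yours.

1. Pick spare sections containing both dense and loose stroma, and scan them in paraffin. Expect a much brighter image, and cut the exposure until nothing saturates.
2. Dewax them, reset the exposure, and rescan the same fields unstained.
3. Compare region by region. You want distinct pairs of scattering peaks, with directions that agree among nearby pixels and do not track knife marks.
4. Stain with H&E and scan again. In brain, this returns some of the missing directions, though not necessarily all, so stained slides may serve you too.

Whatever you find, compare all forty tumors at one preparation stage. Until the spares show that your collagen signal survives xylene, scan each case in wax, then stain that same slide to draw the margin.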